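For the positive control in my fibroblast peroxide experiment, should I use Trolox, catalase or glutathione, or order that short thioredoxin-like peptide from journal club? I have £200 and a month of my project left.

Use catalase. It destroys hydrogen peroxide directly, should give nearly complete protection and fits comfortably within your budget. I'd skip the peptide, which could take most of your money and remaining time and would still need validating itself.

Buy bovine liver catalase without thymol preservative, dissolve it fresh in PBS and sterilise it through a low-binding filter. Add it at 500 to 1,000 U/ml about 15 to 30 minutes before the peroxide, and leave it in throughout the exposure, because it works outside the cells. Calculate the amount from your lot's stated activity.

For the first plate, run untreated cells, catalase alone, and peroxide at roughly 100 to 1,000 µM with and without catalase, all in triplicate. Unless you already have a schedule, expose for two hours, replace the medium and read viability the next day. Choose a dose that kills about half the cells. Catalase heated at 95°C for 10 minutes makes a good check that the rescue is enzymatic.

Catalase only shows that removing peroxide prevents the damage, so if you need a comparator that acts within cells, add Trolox at 100 to 500 µM, from an hour or two beforehand, with a matched solvent control. It suits lipid peroxidation readouts best, and may only partly rescue viability. Glutathione is the weakest option because it enters cells poorly and oxidises in medium. If your design involves pretreatment and washout, try overnight N-acetylcysteine at 1 to 5 mM from a neutralised stock instead.

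Dilute the peroxide fresh each time and use pyruvate-free medium for the challenge, since the pyruvate in many DMEM formulations consumes it. Keep cell number and well volume constant too, as toxicity depends on the dose per cell. One week for the pilot and two for three independent repeats leaves you a week spare.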